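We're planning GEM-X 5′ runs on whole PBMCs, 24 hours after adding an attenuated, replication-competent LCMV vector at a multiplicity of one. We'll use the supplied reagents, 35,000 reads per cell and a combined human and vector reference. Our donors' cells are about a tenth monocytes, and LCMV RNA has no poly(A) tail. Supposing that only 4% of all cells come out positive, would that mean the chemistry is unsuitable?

Be careful when a low number seems to confirm that a method can't see something it wasn't designed for. Methods often recover more than their nominal targets, and an expectation of failure makes it easy to overlook other reasons for a small percentage, such as the denominator.

Your denominator is mostly lymphocytes, which rarely score positive for this vector. If a third of your monocytes were positive, they would contribute just over 3% of all cells. You could thus reject oligo-dT on a result that is just what good performance looks like.

Tail or no tail, the standard primer readily picks up LCMV RNA, possibly by annealing internally, and about a third of monocytes is the right expectation for your conditions. Keep it. Confirm that your reference annotates NP, GP, L, Z and the transgene, call cells with any of them positive, and calculate fractions separately for each donor and cell type. Check that mocks are negative and empty droplets have little signal. If you need more positive cells, enrich for HLA-DR before loading instead of redesigning the primers.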